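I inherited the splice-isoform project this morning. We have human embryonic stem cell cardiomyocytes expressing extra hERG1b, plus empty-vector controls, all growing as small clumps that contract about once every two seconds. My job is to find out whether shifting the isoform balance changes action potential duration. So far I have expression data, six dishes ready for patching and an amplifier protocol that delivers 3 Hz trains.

Those trains would equalise rate, but what would they cost me? hERG1b speeds deactivation, so these cells might creep further positive before firing. An early stimulus would cut that creep short and could erase its effect on duration. Whichever clumps repolarise slowest would also miss beats at 3 Hz, leaving me comparing the short ones.

So I need two planned endpoints, unpaced and paced APD90, with a Bonferroni correction. I'll begin each recording with two undisturbed minutes at zero holding current. Next comes a minute at 1 Hz, then slower if the clump permits. Fast trains go last, with every capture failure counted.

I'll average ten consecutive steady beats per condition, including APD20, peak upstroke slope and voltage just before firing. The diastolic trough alone could look normal.

What if only unpaced durations differ? I'll check whether the longer group is also slower, and match cycle lengths if so.

The voltage explanation has thin support, so I'll test it by seeing whether any take-off gap closes when I stimulate.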